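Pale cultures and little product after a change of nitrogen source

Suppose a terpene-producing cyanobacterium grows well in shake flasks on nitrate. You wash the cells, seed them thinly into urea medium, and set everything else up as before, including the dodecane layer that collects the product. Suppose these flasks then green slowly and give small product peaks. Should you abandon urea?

First check when the solvent went in. Tolerance on nitrate does not establish tolerance on urea. In limonene-producing Cyanothece PCC 7425, dodecane present from inoculation leaves nitrate growth nearly normal, yet depresses growth and product recovery in dilute urea cultures.

If that is your strain, restart washed cells at an OD750 of 0.15 with 1 mM urea, and withhold the 20% (v/v) dodecane until 72 hours. The pause reduces the damage, possibly by letting the culture thicken first. Expect no more than roughly half the yield you get on nitrate. Supply another 1 mM urea on days 4 and 8, since more than 2 mM at once cuts healthy growth short and lowers biomass.

Another strain may respond differently. Give its urea flasks dodecane at the start, at 72 hours or never, and run nitrate controls with 2 mM nitrate for each 1 mM urea. The uncovered flasks distinguish a poor medium from solvent inhibition. Adopt the timing that recovers the most product per litre of culture, and judge urea on that schedule.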